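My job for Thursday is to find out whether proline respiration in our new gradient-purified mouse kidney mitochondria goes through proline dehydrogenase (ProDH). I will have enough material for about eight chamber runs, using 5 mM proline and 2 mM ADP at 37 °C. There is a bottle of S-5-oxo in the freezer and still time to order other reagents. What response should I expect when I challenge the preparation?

Most people would reach for that bottle and add 10 mM. With mouse liver mitochondria that would work, but with kidney I should expect no visible inhibition, even though the respiration does pass through ProDH. Why the organs differ is unknown. I would use up my material on traces that could not exclude anything.

I need tetrahydro-2-furoic acid (THFA), which works in either organ. With that, I expect the rate to fall progressively as I raise the dose towards 10 mM.

Four runs can cover duplicate THFA and vehicle titrations with proline as the sole fuel. Adding glutamate and malate would obscure the signal, and succinate would confuse it through synergy. The other four runs can repeat the titrations on succinate only, to tell me whether THFA is depressing respiration generally.

I should also save some mitochondria for an enzyme assay. If the rate refuses to move, I must see near-total loss of ProDH activity under equivalent conditions before calling the respiration independent of it. I am ordering THFA today.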